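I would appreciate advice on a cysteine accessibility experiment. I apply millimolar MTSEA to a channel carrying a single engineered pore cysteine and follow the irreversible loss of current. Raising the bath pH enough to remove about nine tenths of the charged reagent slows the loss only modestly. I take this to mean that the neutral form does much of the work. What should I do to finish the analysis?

Add a dilution before assigning the species. Millimolar reagent can nearly saturate modification, possibly because the cysteine is exposed slowly. Tenfold less active reagent may then only halve the rate, and extra thiolate need not help.

Run 2 and 0.1 mM at each pH. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), then plot the time constant against inverse concentration for each form, leaving the intercept free. Favor the form that orders all conditions along one rising line. Saturation is sparsely documented, so let your own intercept show whether it applies.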